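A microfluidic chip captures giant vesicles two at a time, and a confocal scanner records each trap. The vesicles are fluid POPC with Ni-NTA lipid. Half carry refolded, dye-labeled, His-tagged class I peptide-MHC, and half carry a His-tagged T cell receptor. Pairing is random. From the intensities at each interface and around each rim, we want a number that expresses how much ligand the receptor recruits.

Begin with the sources of light. After background subtraction, let the free membranes have mean ligand intensities a and b. The microscope cannot resolve two apposed bilayers, so overlap contributes a + b. Trapped molecules add an excess x. The natural ratio is therefore

R = I(contact) / (a + b) = 1 + x / (a + b).

A lipid dye should have almost no excess, which checks the optics.

Nothing in this expression identifies what trapped the molecules. Assigning x to the receptor assumes that x vanishes without it. That holds for CD58, for example, but refolded, labeled class I complexes can accumulate against each other. With random pairing, about a quarter of traps contain two ligand vesicles, so a chip-wide average includes contacts that can brighten without any receptor.

Two steps follow. First, run each protein alone at the working density, using at least three preparations, to measure its baseline R. Second, give the populations distinct labels and calculate R separately for each pairing. Assess recruitment from the ligand–receptor traps, with the baselines reported beside them.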